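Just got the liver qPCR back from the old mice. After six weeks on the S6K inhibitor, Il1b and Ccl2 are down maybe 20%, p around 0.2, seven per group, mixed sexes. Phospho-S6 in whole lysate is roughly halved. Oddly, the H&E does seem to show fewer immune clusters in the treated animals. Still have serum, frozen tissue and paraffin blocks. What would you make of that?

I'd call it inconclusive but worth pursuing. The drug is partly inhibiting its target, seven mixed-sex mice can't reliably resolve a 20% change, and bulk RNA dilutes focal inflammation.

1. Count clusters per mm² first, blinded, at several levels per liver, treating each mouse as one replicate.
2. Stain for CD45, F4/80, CD3 and B220. Aged liver aggregates are often lymphoid, which Il1b and Ccl2 would reflect poorly.
3. Reanalyse the qPCR with sex as a factor, and add Ptprc, Cd3e and Cxcl13.
4. Measure serum ALT for injury, and IL-6 and CCL2 for systemic inflammation.

If the counts hold up, you have evidence of reduced immune accumulation. If everything is flat, check phospho-S6 just before a dose is due, then consider longer treatment in a larger cohort. Size it for a change of 20% or less, since phospho-S6 confirms drug activity but suppressing it further may not lower cytokines much more.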